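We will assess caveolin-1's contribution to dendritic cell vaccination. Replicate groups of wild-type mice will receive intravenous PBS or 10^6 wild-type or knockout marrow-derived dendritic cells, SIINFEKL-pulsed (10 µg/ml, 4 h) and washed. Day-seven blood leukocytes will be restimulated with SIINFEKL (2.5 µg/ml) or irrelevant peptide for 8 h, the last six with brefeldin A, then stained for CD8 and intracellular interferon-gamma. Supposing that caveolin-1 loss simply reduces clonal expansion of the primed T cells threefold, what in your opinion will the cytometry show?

Your assay counts circulating CD8 cells that make interferon-gamma on meeting SIINFEKL. Eight hours is too short for appreciable division, so their frequency should reflect the expansion that occurred in the mouse. The peptide loads directly onto H-2Kb on the blood cells, which are wild type in every group, so restimulation should be equally efficient.

One concern is that host dendritic cells could acquire peptide from the injected cells and prime T cells themselves, narrowing the difference. They would need to account for much of the priming to hide it. With washed cells carrying a short peptide, direct presentation should dominate, and any host contribution is already included in the threefold reduction you suppose.

Another is that responding cells enlarge the total CD8 denominator and compress the ratio. That matters when they make up a large share of the pool, but is negligible at the few percent or less likely after one dendritic cell injection.

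I would expect a distinct interferon-gamma-positive CD8 population in both vaccinated groups, with the background-subtracted frequency in knockout-cell recipients about one third of that in wild-type-cell recipients. As a rough illustration, 1.5% would fall to 0.5%. The positive cells should be about equally bright in both groups, because you have changed their number without changing their function. PBS recipients and irrelevant-peptide wells should remain near background.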